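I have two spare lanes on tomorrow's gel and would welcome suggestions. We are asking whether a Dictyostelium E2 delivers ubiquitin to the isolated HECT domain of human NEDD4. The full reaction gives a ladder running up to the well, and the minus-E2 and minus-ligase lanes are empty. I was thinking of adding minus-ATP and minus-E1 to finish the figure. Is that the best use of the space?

A ladder can require an E2 protein without that protein ever carrying ubiquitin. The evidence is sparse and concerns truncated HUWE1, so NEDD4 needs its own check, which further omissions cannot supply.

Give your spare lanes to equal concentrations of wild type and a folded mutant with alanine replacing the catalytic cysteine. Separately, incubate both with just E1, ubiquitin and Mg-ATP. Only wild type should show a reduction-sensitive band about 8.5 kDa higher on a nonreducing gel. That band plus a cysteine-dependent ladder supports delivery. Ladders in both lanes leave the question open.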